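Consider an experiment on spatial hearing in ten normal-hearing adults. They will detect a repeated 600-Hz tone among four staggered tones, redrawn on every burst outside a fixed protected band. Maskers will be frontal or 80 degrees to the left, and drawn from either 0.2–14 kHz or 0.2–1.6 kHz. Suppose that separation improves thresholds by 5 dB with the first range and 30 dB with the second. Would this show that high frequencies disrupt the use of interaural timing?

Each benefit is a difference from a baseline, and the baselines differ in how near the distractors lie to the target. Remote distractors are often easy to disregard, whereas close ones can interfere heavily, probably because the target no longer stands out. An aid to separation can only remove interference that is there.

Here the broad frontal masker may leave most listeners close to their quiet thresholds. Its small release would then understate their spatial ability, and invite a theory of disruption where none is needed.

The conclusion does not follow. Confinement to about three octaves around the signal can raise the frontal threshold by roughly 20 dB or more, although the protected band is unaltered and density predicts only a few. That creates far more masking for separation to remove.

Express all four thresholds relative to quiet, listener by listener. Add a frontal reference with the same count, level and timing of tones within a third of an octave of the signal, which the narrow-range baseline should approach. Calculate release within each range, and treat a small broadband value as uninformative wherever that listener's frontal threshold is already near quiet.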